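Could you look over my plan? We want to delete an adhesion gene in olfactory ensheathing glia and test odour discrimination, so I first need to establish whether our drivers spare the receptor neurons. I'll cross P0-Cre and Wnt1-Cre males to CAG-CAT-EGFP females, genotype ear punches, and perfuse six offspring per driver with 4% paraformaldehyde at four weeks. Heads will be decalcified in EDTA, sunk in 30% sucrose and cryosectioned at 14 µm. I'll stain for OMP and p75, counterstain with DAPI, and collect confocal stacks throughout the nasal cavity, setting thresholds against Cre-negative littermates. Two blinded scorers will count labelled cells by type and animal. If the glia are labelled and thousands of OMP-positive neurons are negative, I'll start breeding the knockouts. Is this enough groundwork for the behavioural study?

The decision rests on an absence of fluorescence, so it matters what could leave a neuron dark. Paraformaldehyde and prolonged decalcification can weaken EGFP, and fixation raises background in olfactory epithelium. Neutral EDTA and sucrose are gentle, however, and bright glia would exclude wholesale signal loss. The reporter itself is less secure. CAG transgenes are not expressed equally in every cell type, so labelled glia do not prove that a recombined neuron would be visible. Cre-negative littermates establish only the background.

The larger difficulty is that receptor neurons are continually replaced. Both drivers mark neural crest lineages and may also label horizontal basal cells, the epithelium's reserve stem cells. These are largely dormant in young, uninjured mice, but can produce neurons with age or damage. Because recombination is permanent and inherited, thousands of negative neurons at four weeks could coexist with stem cells that later supply mutant ones. OMP and p75 would not reliably identify those cells, which lie flat against the basal lamina, just above the labelled glia. Losing an adhesion gene in their descendants could disturb axon targeting and mimic a glial effect on discrimination.

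Both drivers also act outside the nose, and the original Wnt1-Cre transgene can disturb midbrain development through extra Wnt1 expression. That limits the eventual interpretation of behaviour, but does not invalidate this test of whether receptor neurons are spared.

As it stands, the survey carries a substantial risk of false reassurance, and two additions should precede knockout breeding. First, extend it to the oldest intended testing age, including a keratin 5 or p63 stain, and treat labelled basal cells or neurons as evidence against that driver. Second, process a germline-recombined reporter animal identically to confirm that neurons and basal cells can show detectable EGFP. It is quite certain that the four-week count alone cannot establish lasting specificity, although how many mutant neurons would accumulate in healthy adults is much less clear.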